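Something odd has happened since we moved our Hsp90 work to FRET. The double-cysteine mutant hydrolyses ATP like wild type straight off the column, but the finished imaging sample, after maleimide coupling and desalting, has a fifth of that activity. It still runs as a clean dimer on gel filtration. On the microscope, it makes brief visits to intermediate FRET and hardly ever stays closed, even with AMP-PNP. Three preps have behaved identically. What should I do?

My best bet is that the dyes themselves hinder closure at one or both sites, with damage during labelling as the runner-up. The low ATPase and failure to stay closed probably reflect the same defect, so I wouldn't interpret those brief visits as normal intermediates. Gel filtration can miss this because the C-terminal domains hold even inactive Hsp90 together.

Split one prep into untreated, mock-labelled, N-ethylmaleimide-capped and dye-labelled portions. Give the last three identical solvent, incubation and desalting, and treat wild type with dye alongside. Compare ATPase in the same buffer, subtracting a radicicol-inhibited background. Correct protein concentrations for dye absorbance at 280 nm.

If only the dye-labelled mutant suffers, try more hydrophilic, sulfonated dyes or move the sites. If capping also hurts, go straight to new sites. Labelling each single mutant will identify the offender. Choose exposed positions clear of the ATP lid, N-terminal strap, catalytic loop and interfaces in the closed structure. For yeast Hsp90, 61 and 385 on opposite protomers are an established fallback.

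If the mock loses activity, fix the handling. Keep DMSO below about 2%, label for 30 to 60 minutes, quench with DTT and desalt into your usual assay buffer. Recovery with DTT would point to disulfide formation.

If dye inhibits wild type but the mock is fine, suspect off-target labelling, especially of the native cysteines in human Hsp90. Use pH 7.0, a shorter reaction and about 1.5 dyes per engineered cysteine, then check by intact mass. If that fails, replace the reactive cysteines or use click labelling.

Before imaging again, look for near wild-type ATPase in a well-labelled sample, since your residual fifth could simply be unlabelled protein. Closure is slow, so preincubate with 2 mM AMP-PNP and 5 mM magnesium chloride for 30 to 60 minutes at 30 °C. Yeast Hsp90 should then be largely closed, whereas human closes much less readily.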